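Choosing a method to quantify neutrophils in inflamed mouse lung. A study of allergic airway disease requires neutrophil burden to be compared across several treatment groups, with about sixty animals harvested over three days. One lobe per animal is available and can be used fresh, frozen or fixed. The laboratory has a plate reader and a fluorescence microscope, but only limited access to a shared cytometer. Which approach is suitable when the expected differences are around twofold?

Use a mouse myeloperoxidase (MPO) ELISA on frozen lobes. It should resolve twofold differences and lets all sixty samples be assayed together. Avoid MPO activity assays, because eosinophil peroxidase contributes heavily in allergic lung.

1. Spread every treatment group across the three harvest days, and perfuse with PBS to remove blood neutrophils.
2. Weigh and snap-freeze the same lobe from each mouse, then store at −80°C.
3. Homogenise at about 50 mg/mL in a kit-compatible detergent buffer with protease inhibitors, and clear at 10,000 g for 10 minutes at 4°C.
4. Find the dilution with a pilot series, and confirm that the kit does not recognise eosinophil peroxidase.
5. Run duplicates, balancing groups across plates and including a pooled control on each. Report MPO per lobe, since inflammation raises both tissue weight and protein.

The ELISA includes released MPO and some from monocytes, so it is an index of burden. If cell numbers or location matter, or a treatment could alter MPO content, fix the lobe instead and stain for Ly6G and S100A9, counting double-positive cells blind in 10 to 15 systematically sampled fields. Flow cytometry with counting beads is best for phenotyping, but the limited access is better spent validating the ELISA in a small pilot. Eosinophils in allergic lung can also carry Ly6G, so do not count on that marker alone, and exclude Siglec-F-high cells with high side scatter in the flow pilot.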